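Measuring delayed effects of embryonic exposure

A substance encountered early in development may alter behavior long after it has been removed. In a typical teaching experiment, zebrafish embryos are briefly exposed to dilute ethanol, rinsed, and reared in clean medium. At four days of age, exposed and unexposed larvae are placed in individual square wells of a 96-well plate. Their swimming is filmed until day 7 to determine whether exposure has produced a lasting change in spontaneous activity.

Because dosing is already complete, the plate should be sealed. Uncovered wells grow saltier as they evaporate, and daily replenishment adds sudden dilution and handling, to which the groups might respond differently. Larvae of this age tolerate sealing without apparent injury, despite the restricted air supply. Accounts of longer-lasting activity are informal, and constant salinity is only a probable explanation.

Wells are filled to the rim with embryo medium, about 650 µL. The rims are dried, and transparent qPCR film is laid across and pressed around each well. Trapped bubbles can corrupt tracking, so these wells are excluded and surplus animals are loaded in compensation. Detection is calibrated through the film in light and darkness. The plate then remains unopened at 28.5 °C, after which the larvae are examined and further wells with bubbles or leaks are rejected.

Unexposed controls should retain strong daytime activity throughout. Fading calls for checks of health, temperature, and seal, and a sibling comparison with refilled plates. Older animals, longer assays, smaller wells, and other films need preliminary testing.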